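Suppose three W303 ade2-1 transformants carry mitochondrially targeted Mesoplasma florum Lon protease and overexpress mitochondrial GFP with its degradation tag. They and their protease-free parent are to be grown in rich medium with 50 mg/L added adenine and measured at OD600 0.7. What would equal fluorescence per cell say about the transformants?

Begin with what is measured. Let P be background-corrected fluorescence per cell with protease, and C the same quantity without it. Apparent depletion is D = 1 − P/C.

An inactive protease gives P ≈ C, so D ≈ 0. But in W303 ade2-1, which cannot synthesize adenine, a working protease also leaves this reporter bright until adenine becomes scarce. Both possibilities therefore predict D ≈ 0 at the planned harvest, and extra replicates cannot separate them.

The predictions diverge in low adenine, where the working system gives P < C. How adenine exerts this control is unsettled, but the argument needs only the dependence itself.

It follows that adenine must fall before measurement. Grow to OD600 1.2–1.5 with 50 mg/L adenine, wash, and resuspend near OD600 3 in minimal medium containing 1% glucose and 0–2 mg/L adenine. Allow at least 2–3 hours.

The baseline also moves, since untagged GFP brightens after this shift. A time-zero reading therefore cannot substitute for C. Shift the parent and an untagged control alongside the transformants, and calculate D from samples harvested together.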